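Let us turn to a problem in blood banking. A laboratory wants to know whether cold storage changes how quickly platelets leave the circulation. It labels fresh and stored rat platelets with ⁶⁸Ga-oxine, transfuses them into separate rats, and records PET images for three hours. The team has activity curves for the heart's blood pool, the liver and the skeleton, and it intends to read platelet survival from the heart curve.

Ask yourselves what happens to the gallium when a platelet breaks down. Some escapes, stays in the blood for a while and reaches bone. The scanner counts it all, so the more fragile preparation can appear to survive better than it does. Injecting killed platelets would demonstrate this, but it would not clean up the curves.

The remedy is to have a chelator already in the animal, carrying released metal out. Match it to the isotope. Deferoxamine is the choice for ⁸⁹Zr, but deferiprone works better for gallium. The mouse regimen is 26 mg/kg by gavage, 30 minutes before the cells and three times daily while imaging lasts. Here, only the first dose falls before the final scan.

That regimen rests on limited mouse work, so pilot it in rats. Check that intact platelets hold their label as well in deferiprone as in buffer. Keep unchelated animals for both preparations, and give free gallium with and without the drug to see what background remains. Then compare survival using the chelated curves, confirming them with an independent count of donor platelets.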